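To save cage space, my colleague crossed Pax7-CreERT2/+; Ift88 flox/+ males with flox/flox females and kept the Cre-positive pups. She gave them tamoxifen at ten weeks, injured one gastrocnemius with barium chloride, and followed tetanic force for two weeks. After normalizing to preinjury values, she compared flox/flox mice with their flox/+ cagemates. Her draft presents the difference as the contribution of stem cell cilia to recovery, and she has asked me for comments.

The main revision is to add a control with two working Ift88 copies. Her cross produces no +/+ pups, so she has compared losing two alleles with losing one. A single deleted allele can already leave fewer muscle stem cells ciliated and weaken regeneration. If her heterozygotes fall midway between normal and knockout, her estimate captures only half the effect, and more mice from this cross will not remove that bias.

She should mate the same males with flox/+ females, then compare Cre-positive flox/flox and Cre-positive +/+ littermates, giving both tamoxifen. Each genotype makes up one eighth of the pups, so ten per group requires about eighty births. Cre-negative siblings would retain both copies but would leave Cre effects uncontrolled.

She should not simply double her estimate, because there is too little evidence to say exactly where heterozygotes fall. Keeping them as a third group and measuring ciliation and force would let her check. Meanwhile, the draft should describe its result as complete versus partial Ift88 deletion.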